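A test calibrated on a sensitive subject can make a less sensitive one seem wholly unresponsive. Touch in rats, for example, is measured with filaments that bend at known forces. Paw testing may stop at 15 g, but the chin of a feeding rat often needs more. With paw filaments alone, skin that feels perfectly well can appear numb. Now take a case from cell signalling.

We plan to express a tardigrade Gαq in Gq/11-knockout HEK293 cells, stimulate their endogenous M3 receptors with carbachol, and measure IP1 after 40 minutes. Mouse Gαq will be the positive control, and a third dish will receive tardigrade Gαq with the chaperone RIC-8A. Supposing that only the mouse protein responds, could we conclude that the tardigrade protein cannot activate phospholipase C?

We would be judging an unfamiliar protein under conditions that suit a familiar one, and anything below threshold reads as zero. Mouse Gαq corresponds to the paw, and the cells' native equipment to the light filaments. A working tardigrade protein might therefore be declared inactive.

Unlike filament force, however, this assay may need strengthening in two places. A nematode Gαq can stay silent with either RIC-8A or extra M3, yet respond with both, possibly because folding and receptor coupling are each limiting. Laboratories' results are mixed, and for tardigrades this is only a suspicion.

To check, transfect a 10 cm dish with 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg empty vector. Run each addition alone, and neither, alongside it, all with matched controls lacking Gαq. If even the combination stays flat, examine expression and localization before calling the protein inactive.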